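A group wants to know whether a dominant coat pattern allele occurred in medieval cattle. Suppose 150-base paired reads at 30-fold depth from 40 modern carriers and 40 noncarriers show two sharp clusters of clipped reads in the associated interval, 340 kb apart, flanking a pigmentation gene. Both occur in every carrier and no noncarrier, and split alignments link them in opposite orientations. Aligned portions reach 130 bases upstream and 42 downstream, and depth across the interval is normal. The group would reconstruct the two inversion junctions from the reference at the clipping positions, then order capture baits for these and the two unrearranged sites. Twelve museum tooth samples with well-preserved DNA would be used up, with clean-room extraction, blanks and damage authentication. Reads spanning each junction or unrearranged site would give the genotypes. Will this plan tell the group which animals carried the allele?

Perfect separation of 40 carriers from 40 noncarriers makes random mapping noise an implausible source of the clipped reads. Some sequence change travels with the allele. Clean-room handling, blanks and damage authentication also address the main concerns about the teeth. The baits, however, depend on that change being an inversion.

An inversion joins long stretches of sequence, and reads cross its junctions at random offsets. Among hundreds of 150-base reads, some should therefore align mostly upstream and others mostly downstream. Upstream alignments reach 130 bases, as expected. Why do downstream alignments never exceed 42? Sampling cannot explain that ceiling at this depth. A repeat or a complex breakpoint might, but the simplest explanation is that only about 42 bases of matching sequence are there.

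A short insertion at the upstream site, matching the distant sequence in reverse, would produce just this pattern. The aligner would place that fragment 340 kb away and report opposite orientations, although the intervening DNA had never moved. The fragment could also be the end of a longer inserted element. Normal depth across the interval fits either structure, and the enclosed pigmentation gene does not distinguish them, since a nearby insertion could alter its regulation.

If this is an insertion, the reconstructed junctions would match real chromosomes for at most about 42 bases beyond the join. Some short ancient fragments might still be captured and reveal carriers, but others would map poorly or be rejected. Meanwhile, the downstream site would be unrearranged on every chromosome. Homozygous carriers could look heterozygous, and carriers with few junction reads could be scored as noncarriers. Authentication would not expose these errors, because the misleading reads would be authentically medieval.

The plan cannot yet be trusted to identify carriers. A simple inversion looks unlikely, although the true structure remains uncertain. The teeth should stay intact until long reads across both sites in a modern carrier establish the actual sequence, and the baits should be designed from that.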